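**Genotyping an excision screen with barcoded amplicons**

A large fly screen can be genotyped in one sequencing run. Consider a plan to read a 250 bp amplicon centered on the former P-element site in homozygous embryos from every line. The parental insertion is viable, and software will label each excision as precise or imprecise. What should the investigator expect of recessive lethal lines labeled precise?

Some may still be alleles of the targeted gene, since no depth of coverage reveals DNA outside the amplicon. Such lines can carry tiny indels 1–2 kb away, although this is known only from one insertion at *acal* and predicts no frequency for other screens.

Before discarding any, cross them and their parent to a deficiency spanning the locus. Where both complement, outcross and search elsewhere. Where only the excision fails, retain it, sequence the full gene and flanks against the parent, and pursue any unique change as a candidate.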